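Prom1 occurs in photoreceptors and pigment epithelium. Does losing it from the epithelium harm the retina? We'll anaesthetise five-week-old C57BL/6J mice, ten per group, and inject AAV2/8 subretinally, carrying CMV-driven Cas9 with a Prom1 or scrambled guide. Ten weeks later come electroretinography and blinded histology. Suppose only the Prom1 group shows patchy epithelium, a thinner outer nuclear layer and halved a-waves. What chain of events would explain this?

A subretinal injection places virus between the pigment epithelium and the photoreceptors. AAV2/8 enters both efficiently, and CMV drives expression in both, so we should expect Prom1 to be edited in both. Photoreceptors need their own Prom1 to build outer segment discs, and ten weeks is long enough for its loss to cause degeneration. The scrambled guide controls for surgery, virus and Cas9, but cannot tell us which cell type started the damage.

We therefore cannot infer a single chain of events. Epithelial Prom1 loss might impair support for photoreceptors, which then die. Equally, editing within photoreceptors could directly thin the outer nuclear layer and halve the a-wave, with the epithelium becoming patchy secondarily or independently. Both processes may run together.

We could conclude that disrupting Prom1 in the outer retina is harmful. To learn whether epithelial loss is sufficient, we should drive Cas9 with an epithelium-specific promoter such as BEST1 and confirm that photoreceptor Prom1 remains intact.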